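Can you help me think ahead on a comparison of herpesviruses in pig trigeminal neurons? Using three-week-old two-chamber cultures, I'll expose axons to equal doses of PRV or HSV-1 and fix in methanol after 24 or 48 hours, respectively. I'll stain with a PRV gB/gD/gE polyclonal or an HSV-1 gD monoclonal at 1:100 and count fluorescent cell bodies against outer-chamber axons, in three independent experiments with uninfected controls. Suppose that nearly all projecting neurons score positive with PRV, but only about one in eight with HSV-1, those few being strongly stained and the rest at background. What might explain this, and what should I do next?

Your two arms differ in antibody, timing and effective dose as well as virus, so it is worth asking whether those could produce an eightfold gap. The polyclonal may be more sensitive, but it would have to reveal productive infection that the monoclonal misses in seven of eight neurons. Strong HSV-1 positives show that the gD epitope survives methanol, and marginal sensitivity should give a range of dim cells. With the rest at background despite an extra day, this is unlikely.

The counting error need not cancel either, because PRV could spread to non-projecting neurons and inflate your cell-body-to-axon ratio. However, most positives would have to be secondary infections within 24 hours to erase the gap. Some inflation is plausible, but that much is doubtful. More importantly, equal titres on cell lines need not deliver equal numbers of genomes through pig axons, and glycoprotein staining cannot distinguish an uninfected neuron from a silently infected one.

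I would read this as a real difference in productive infection. My leading explanation is that HSV-1 reaches many more neurons than stain but becomes quiescent, as axonal entry favours, while PRV replicates efficiently in its natural host. Poorer HSV-1 entry or transport remains the alternative to test. Next, mark projecting neurons with a retrograde tracer and look in the gD-negative ones for viral genomes and LAT by in situ hybridisation. Then try reactivation with forskolin or trichostatin A, limiting secondary spread with neutralising antibody. Genomes plus inducible virus would support quiescence, genomes without reactivation would suggest abortive or deeply silenced infection, and absent genomes would point to delivery.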